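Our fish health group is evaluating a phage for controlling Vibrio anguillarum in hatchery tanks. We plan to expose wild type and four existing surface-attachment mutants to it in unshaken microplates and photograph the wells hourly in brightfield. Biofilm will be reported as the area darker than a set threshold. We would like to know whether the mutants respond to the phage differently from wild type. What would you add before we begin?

Add a phage-treated V. anguillarum matrix-null strain. In V. cholerae, a lytic phage can make matrix-deficient mutants aggregate when wild type does not, so check whether your threshold counts similar clumps. Image null and wild type throughout, and inspect their masks. If the null scores near zero, keep your analysis. Otherwise, choose an area cap that removes its clumps but retains wild-type biofilm, or label matrix if none does. Don't borrow a cap, because some Vibrios answer lysate with millimeter-scale communities that it would discard. Compare mutants once the null reads near zero and wild type still registers.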